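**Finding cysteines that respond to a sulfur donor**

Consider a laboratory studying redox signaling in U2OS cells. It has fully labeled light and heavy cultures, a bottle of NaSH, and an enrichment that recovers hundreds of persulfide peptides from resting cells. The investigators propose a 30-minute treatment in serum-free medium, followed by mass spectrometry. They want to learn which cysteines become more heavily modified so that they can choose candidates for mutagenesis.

The most consequential choice is the donor. Polysulfides modify reduced thiols directly, whereas sulfide cannot. A brief pulse of NaSH or Na₂S may increase almost no quantified sites, even where polysulfide or hours of slow-release GYY4137 increases most. Either outcome produces a long identification list, because many peptides are recovered at baseline.

This pattern may not be universal. It rests on limited site-level evidence, and other laboratories find that sulfide salts raise total persulfidation in neuronal, endothelial or tendon cells over 1 to 24 hours. Why the outcomes differ is untested.

Begin, therefore, by piloting NaSH against vehicle in your own cells and assay, with 200 μM Na₂S₄ for 30 minutes as a positive control. A shift with polysulfide alone supports a real lack of detectable sulfide induction. No shift with either calls for checking reagents, enrichment and normalization. To map susceptible cysteines, adopt polysulfide as the main treatment. To study sulfide itself, explore doses and durations in cells.

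For each comparison, quench with trichloroacetic acid and apply iodoacetyl-biotin under denaturing conditions. Combine the SILAC partners, digest, retain some input, and capture on streptavidin. Release persulfide peptides with TCEP and alkylate them with iodoacetamide. Gauge disulfide-linked false positives from bead-retained peptides modified by both labeling reagents, which should be about 1-2%.

Normalize by dividing each ratio by the median non-cysteine ratio in the unenriched input. An effective donor moves most of the eluate, so centering it removes the signal. Exclude eluted peptides lacking cysteine, and require values in three of four replicates run with label swaps. Accept increases of at least 1.3-fold with p ≤ 0.05 in a one-sample t-test of log ratios, regarding sparse hits as possible noise unless they withstand multiple-testing correction.

Finally, test any flat result by measuring total persulfidation after identical treatment. Detection favors abundant proteins, so rare sites may escape notice, and sulfide may have other effects. Repeated dosing, oxidative stress or oxidized stocks may also change the outcome.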